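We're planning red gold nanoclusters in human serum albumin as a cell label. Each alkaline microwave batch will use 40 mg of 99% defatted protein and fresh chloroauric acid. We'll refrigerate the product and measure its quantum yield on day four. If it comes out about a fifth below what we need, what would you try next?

Most people would worry about fading in storage, but four days in the cold is about when such clusters are brightest, at least in bovine albumin.

I would look at your reliance on a single product. Materials with the same name can differ in their lesser constituents, and repeats from one container never reveal it. Cell biologists meet this with antimycin A, a respiration blocker: one lot can arrest cells that keep dividing in other lots, and nobody knows why.

Your product lacks the fatty acids that albumin normally carries, so you might mistake a limit of that grade for a limit of the human protein, and abandon a usable label.

In bovine albumin, bound fatty acids give a modest lift, and six palmitic acids per defatted molecule raise the yield by about a quarter. I can only suspect the same for yours. Because addition straight after synthesis works, split one fresh batch and try 0, 1, 2 and 6 equivalents, matching ethanol and age. Six corresponds to 62 µL of 15 mg/mL ethanol stock per 40 mg. For use without supplements, try ≥98% albumin that hasn't been defatted.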